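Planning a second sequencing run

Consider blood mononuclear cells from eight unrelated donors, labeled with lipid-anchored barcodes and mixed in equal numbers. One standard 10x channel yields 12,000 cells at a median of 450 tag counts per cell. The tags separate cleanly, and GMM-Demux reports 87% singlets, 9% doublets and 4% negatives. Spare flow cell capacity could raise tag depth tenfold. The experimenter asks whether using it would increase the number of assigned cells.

Hold the extra reads until the doublet calls have been compared with the rate that loading predicts. With GMM-Demux or HTODemux, moving from hundreds to thousands of tag counts can reduce the singlet yield. A few negatives may be rescued while good cells are relabeled as doublets, although sequencing cannot change what was in a droplet.

The expected called fraction is D × (1 − Σp²), in which p is each donor's proportion. On a standard chip, D is roughly 0.8% for every 1,000 cells recovered. This pool gives 9.6% × 7/8 = 8.4%, so the present calls are already about right. Most callers work well from about 100 counts per cell, and only a sparse or noisy library would make a good case for more. This one needs no second run.

The remaining work secures the assignments.

1. Adopt demux_tags from CellBouncer, or deMULTIplex2, as both are more stable across depths.
2. Draw three random subsets of tag reads at each of 0.1%, 1%, 10%, 25% and 50%. Apply the new caller and GMM-Demux to the same barcodes in every subset and in the full data. Look for doublets climbing beyond 8.4%.
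3. Measure precision and recall against calls agreed by several genotype demultiplexers, asking especially whether newly called doublets hold just one donor.
4. Confirm that switching has left neither a shortage of doublets nor a surplus of unassigned cells. Both hashSolo and relaxed hashedDrops can accept true doublets, whereas default hashedDrops can reject good singlets.
5. If the library is resequenced anyway, repeat the comparison, because stability at 450 counts does not guarantee stability at 4,500. Where GMM-Demux is obligatory and overcalls, thin the counts or raise its threshold, then revalidate.

Support for the depth effect is limited, so its onset and size must be measured in each experiment.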